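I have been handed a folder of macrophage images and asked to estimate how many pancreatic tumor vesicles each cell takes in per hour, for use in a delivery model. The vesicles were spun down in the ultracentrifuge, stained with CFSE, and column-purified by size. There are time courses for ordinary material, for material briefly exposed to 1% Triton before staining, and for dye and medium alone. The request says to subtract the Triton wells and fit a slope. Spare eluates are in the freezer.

That subtraction only works if Triton destroyed the vesicles and the column removed their labeled remains. I cannot take either for granted. Resistant vesicles or stained protein clumps could leave those wells almost as bright as the ordinary ones, however clean the dye and medium wells look. If vesicles survived, I would subtract real uptake. If I ignored the wells and aggregates were responsible, I would model protein clumps as vesicles.

So the eluates come first. I will request particle counts, fluorescence readings, and electron microscopy on both, preferably repeated on fresh material. Bilayers after treatment would send me back to try more detergent for longer. Fluorescent particles with no bilayers would make me ask for a density gradient.

I will also calculate 100 × (Triton − dye-only) / (ordinary − dye-only), with an interval across preparations. If it is near 100, my slope describes only accumulation of CFSE-labeled material, and the model gets no vesicle rate yet. Evidence on how often this happens is thin, so I need to check our own samples.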